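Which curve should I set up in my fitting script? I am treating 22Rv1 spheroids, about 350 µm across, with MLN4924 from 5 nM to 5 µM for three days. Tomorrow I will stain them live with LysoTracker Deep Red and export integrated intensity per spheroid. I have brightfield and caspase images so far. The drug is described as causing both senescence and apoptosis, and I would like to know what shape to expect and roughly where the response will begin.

Integrated intensity builds up as living cells in the spheroid's outer layers take up the dye, while caspase-positive regions stay largely dark. The number you export therefore behaves like an ATP viability measurement.

Set up a decreasing model for your vehicle-normalized values: y = bottom + (top − bottom)/(1 + (dose/EC50)^h), with h positive. Allow a second downward phase if arrest and killing occur at clearly different doses.

Senescence makes a bell-shaped model tempting, but over three days arrest adds only a little to mean intensity. The arrested spheroids end up smaller than the controls, so their total is lower. For the same reason, don't hold the curve flat until apoptosis appears. Start the EC50 estimate around threefold below your caspase midpoint. For a sensitive line, the upper tens of nanomolar is a sensible guess, though yours may need more drug.

Only a few lines and drugs back this up, and longer exposures could differ. Run an ATP assay on those wells after imaging, and see whether the two EC50 values fall within about twofold.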